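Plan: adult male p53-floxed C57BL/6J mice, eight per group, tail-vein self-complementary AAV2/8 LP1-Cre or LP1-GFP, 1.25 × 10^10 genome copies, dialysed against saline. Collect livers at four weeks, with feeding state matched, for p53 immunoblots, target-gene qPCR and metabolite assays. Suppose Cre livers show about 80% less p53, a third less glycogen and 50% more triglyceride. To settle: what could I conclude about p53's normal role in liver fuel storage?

Could the vector itself shift baseline p53? This is a modest AAV dose, any acute response should have subsided by four weeks, and both groups receive the same capsid and dose, so it would not explain their difference. LP1 directs Cre to hepatocytes, and the remaining 20% of p53 fits with other liver cell types and some unrecombined hepatocytes. Matched feeding removes the main source of glycogen variation. Provided the differences are clear against between-mouse scatter, I could conclude that hepatocyte p53 normally helps maintain glycogen stores and limits triglyceride accumulation, directly or indirectly, in adult male mice in this feeding state.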